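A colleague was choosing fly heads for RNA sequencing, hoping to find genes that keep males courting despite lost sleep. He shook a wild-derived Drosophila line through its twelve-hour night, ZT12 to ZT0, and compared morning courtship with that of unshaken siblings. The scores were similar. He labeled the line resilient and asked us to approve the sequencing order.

Such scores arise in ordinary males, whose courtship largely survives one shaken night. Expect a decline after ZT16-ZT4 and severe impairment after sixteen hours, although strains need piloting.

Before sequencing, test his line and a reference strain after ZT12-ZT4 at 15 seconds per minute, each with rested controls. Add ZT20-ZT4 at 30 seconds per minute, matching total shaking and end time to control for mechanical stress. Resilience becomes credible if the reference falters mainly after the long window while his line, losing comparable sleep, keeps courting.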